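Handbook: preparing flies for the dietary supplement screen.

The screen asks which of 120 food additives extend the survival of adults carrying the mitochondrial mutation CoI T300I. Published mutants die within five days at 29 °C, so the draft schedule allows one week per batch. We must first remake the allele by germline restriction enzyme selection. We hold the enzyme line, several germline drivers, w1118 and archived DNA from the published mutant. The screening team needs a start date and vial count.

Commit to neither until step 5. Early death requires both T300I and leucine at residue 109 of another mitochondrial gene, CoIII. Most stocks, including tested w1118, carry proline, which rescues the mutant and would leave the supplements nothing to correct.

1. Sequence the whole mtDNA coding region of the archived mutant and every candidate donor. Test our own cultures, because names do not guarantee haplotypes. Include the drivers, since the original donor was one. Health checks cannot help, because leucine alone is harmless.
2. Choose the original maternal lineage or its closest match with homoplasmic leucine 109. This choice matters most, because backcrossing to males cannot repair it.
3. Carry that mtDNA through females in every cross, bringing in transgenes through males. If a driver is the donor, cross its females to enzyme-bearing males.
4. Confirm both sites and homoplasmy in recovered lines. Keep the donor or a silent mutant from the same selection as a control. Backcross all lines to one nuclear background so that differences reflect mtDNA.
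5. Pilot untreated survival at 29 °C, and size the screen from that. If adults outlive five days, check CoIII first. Keep any proline line as a suppressed comparison and remake the mutant from a leucine donor.
6. If unexplained rescue follows the maternal line after backcrossing, map it. Combine mutant and suppressing genomes by cytoplasmic transfer, then select recombinants with a germline enzyme that cuts each at a different position. Allow thousands of females, as only about 1–10% may yield recombinants.
7. Among recombinants retaining T300I, find the segment shared by rescued lines and narrow it with an enzyme cutting nearer. Selectively cut residual wild-type genomes, which could mimic rescue. Confirm the candidate by remaking T300I in a background naturally carrying it.

Only this one interacting pair is established here, and nuclear modifiers remain possible.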